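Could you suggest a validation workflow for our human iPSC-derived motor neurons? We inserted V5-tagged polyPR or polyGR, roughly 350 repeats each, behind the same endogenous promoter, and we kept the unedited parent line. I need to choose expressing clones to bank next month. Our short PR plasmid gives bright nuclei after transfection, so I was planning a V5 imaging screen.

Choose clones by immunoassay of denatured lysate. Sonicate unfixed neurons in RIPA containing 2% SDS, spin at 13,000g for 20 minutes at room temperature, and test the supernatant in repeat-specific sandwich assays alongside parental and opposite-repeat cells. Compare transcripts too, using qRT-PCR primers across a shared upstream exon junction and within V5.

Imaging could make you discard good clones. Long, endogenously driven polyPR can be invisible to tag and PR antibodies alike, even when polyGR and your plasmid control stain brightly. That comes from sparse mouse evidence, so try both antibodies, but bank lysate-positive clones regardless.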